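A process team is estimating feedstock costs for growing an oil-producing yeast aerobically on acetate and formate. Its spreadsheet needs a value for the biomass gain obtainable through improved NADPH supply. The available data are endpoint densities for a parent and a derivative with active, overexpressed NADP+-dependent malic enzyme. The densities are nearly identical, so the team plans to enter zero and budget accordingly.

That entry depends on what produced the equal densities. Let parental biomass be P. Suppose the enzyme multiplies it by a benefit B and by a factor D for added oxidative damage, which formate encourages by inhibiting respiration. The observed strain ratio is BD. A ratio of one therefore fits either no effect or a benefit cancelled by damage.

Now give both strains an antioxidant with a shared effect A, which also changes D to D′. The parent reaches PA and the derivative reaches PABD′. Their ratio is BD′, so

I = treated ratio / untreated ratio = D′/D.

Thus I above one indicates construct-specific relief, while BD′ above one establishes an actual advantage. Both are required.

Obtain these ratios from at least three clones per strain, using 10 mg/L butylated hydroxytoluene, matched solvent controls and log-scale confidence intervals. Findings vary between hosts and laboratories, so verify that reactive oxygen species rise with the enzyme and fall with protection. If both conditions hold, base costs on the protected strain's dry weight per substrate consumed, since density alone does not establish yield.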